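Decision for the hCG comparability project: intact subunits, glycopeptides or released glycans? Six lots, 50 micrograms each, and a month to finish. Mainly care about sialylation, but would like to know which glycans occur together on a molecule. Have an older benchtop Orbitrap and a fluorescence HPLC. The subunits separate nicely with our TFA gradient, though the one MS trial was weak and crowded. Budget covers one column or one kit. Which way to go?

Go with glycopeptides, and buy a peptide C18 column. They give sialylation by site, whereas intact beta is probably too heterogeneous for your Orbitrap. Reduce, alkylate and trypsin-digest three 10 µg portions per lot, then run them in randomised order with 0.1% formic acid and gentle source settings to preserve sialic acids. Rehearse on commercial hCG in week one.

For co-occurrence, retry the intact alpha subunit on your existing column with 2 µg. TFA suppresses signal and its adducts (+114 Da) mimic extra glycoforms, so replace it entirely with 0.05% difluoroacetic acid, or 0.1% if the subunits overlap. If available, use All Ion Fragmentation at minimum energy to shed adducts that in-source CID can leave, comparing on and off for sialic acid loss (291 Da). With only two glycosylation sites, alpha's masses should be interpretable alongside the glycopeptides. Keep the remainder for repeats.

Released glycans with fluorescence detection are better if overall N-glycan sialylation must be tightly quantified and you already own a HILIC column, but they lose sites, pairing and O-glycans.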